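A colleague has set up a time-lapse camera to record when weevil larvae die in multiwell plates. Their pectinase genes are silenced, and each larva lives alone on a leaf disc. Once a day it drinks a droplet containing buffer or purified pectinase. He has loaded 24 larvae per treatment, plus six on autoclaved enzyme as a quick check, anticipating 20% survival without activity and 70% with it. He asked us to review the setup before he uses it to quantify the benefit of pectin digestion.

The droplet delivers protein with no cell wall around it. For a larva that extracts little from its leaf, this may be a valuable meal, however small it looks beside the disc's total protein. Autoclaved enzyme may therefore delay death, and the comparison with buffer would mix feeding with catalysis. Precise death times cannot separate the two, and six larvae cannot locate an intermediate group. We recommend restarting as follows.

1. Run four full groups: buffer, active pectinase, autoclaved pectinase and the same mass of serum albumin. Match droplet volume and any wetting agent. Add a galacturonic acid group to ask whether the breakdown product is itself food.

2. Pilot the two protein controls, since support for partial rescue is limited and its size may differ in weevils. Failing that, assume the midpoint of 45%.

3. Calculate group size as 7.85 × [p(1−p) + q(1−q)]/(p−q)², where p and q are the survival proportions compared. This gives 80% power at two-sided α = 0.05. Distinguishing 45% from 70% requires about 58 larvae each. If the controls sit at 35% or 55%, the narrower gap requires about 135 or 160. If whole plates of m larvae share a treatment, multiply by 1 + (m−1)ρ, with ρ the within-plate correlation.

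4. Assay the autoclaved stock for remaining activity. Confirm that the active stock works in the droplet solution and in guts after feeding.

5. Enter the camera's death times into a Cox model that accounts for plates. Active versus autoclaved enzyme answers his question about digestion. Albumin versus buffer shows what protein alone provides.

6. If autoclaved enzyme beats albumin, look for surviving activity or contaminants. If protein helps and galacturonic acid does not, pectinase may act by freeing cell contents, although that remains an inference until uptake is measured.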